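A crystallographer would naturally assume that sharp diffraction makes a binding screen reliable. But I read that hits are merely departures from the average crystal, and an enzyme lacking its cofactor can have shifting loops that supply nearly all of them.

Single-cell software can similarly mistake lone cells for pairs when their sample tags are sequenced deeply, possibly by counting contamination as a second tag. I see one pattern: commonplace irregularities get promoted to special events.

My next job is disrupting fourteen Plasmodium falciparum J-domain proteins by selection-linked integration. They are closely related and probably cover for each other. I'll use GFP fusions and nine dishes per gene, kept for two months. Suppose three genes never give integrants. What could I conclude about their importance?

I'd be interpreting an irregularity that has dull causes too, and those win when true cases are scarce. An empty dish is my odd density or second tag, and a stubborn construct or locus is my shifting loop, present in all nine dishes. At roughly one failure per six dispensable genes, an uncertain figure, I'd expect two or three even if none were essential.

So I could write only "Undetermined (no integrants recovered)", never "likely essential". I'll check for verified knockouts, then build DiCre lines for what remains, confirm excision by PCR, and follow about four cycles beside mock-treated controls. A gene enters my essential count only if those parasites stop multiplying.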